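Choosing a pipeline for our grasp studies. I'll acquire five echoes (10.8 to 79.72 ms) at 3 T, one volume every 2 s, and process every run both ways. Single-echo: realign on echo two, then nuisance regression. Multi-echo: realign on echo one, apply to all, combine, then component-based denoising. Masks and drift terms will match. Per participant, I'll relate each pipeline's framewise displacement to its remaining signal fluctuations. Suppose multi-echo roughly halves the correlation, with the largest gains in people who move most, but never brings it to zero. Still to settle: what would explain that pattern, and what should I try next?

Let's start with what the extra echoes buy us. Much of the artefact from head movement, including spin-history and partial-volume effects, changes the starting signal intensity, so its fractional size is similar at every echo. BOLD changes grow with echo time. Component denoising can use that distinction to remove artefact that ordinary regressors miss, and people who move most have the most to remove.

Before accepting that, we should ask whether estimating displacement from different echoes biases the comparison. Echo two has different contrast and more dropout, so the traces will differ slightly. But both describe the same head, tens of milliseconds apart, using whole-brain fits. A difference in scale would leave the correlation unchanged. To halve it through measurement noise, the echo-one trace would need to be mostly noise, although that echo has the strongest signal. Such noise would also matter most in still participants, whereas our gains are largest in those who move. We can dismiss this as the main explanation.

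Why does some correlation remain? Movement also alters the magnetic field and hence T2*, and it accompanies breathing changes that alter blood flow. Gripping adds real neural activity at the very moments the head moves. These signals depend on echo time, so denoising tends to retain them, and component separation is itself imperfect. Zero is therefore not necessarily our goal.

We should read the pattern as real removal of non-BOLD motion artefact, leaving mostly BOLD-like fluctuations that accompany movement, and choose multi-echo. Next, we can record breathing and end-tidal carbon dioxide, add those regressors along with the task model, and see how much residual correlation each explains. Scoring both pipelines against one displacement trace is a cheap refinement that should change little. Finally, we should check that motor activation and its repeatability are preserved before denoising more aggressively.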